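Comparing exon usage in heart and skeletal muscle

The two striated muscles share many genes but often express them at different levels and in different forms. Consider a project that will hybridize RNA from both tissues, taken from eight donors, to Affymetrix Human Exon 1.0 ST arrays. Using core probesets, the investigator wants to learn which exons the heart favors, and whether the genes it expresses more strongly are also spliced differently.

The answer depends chiefly on how probes are summarized. Splicing is scored as

splicing index = exon log2 change − gene log2 change,

with negative values read as skipping. A common recipe uses IterPLIER for genes and PLIER for exons, adding 16 before the logarithm. It produces a correlation of about -0.4 to -0.6 between index and gene change, so genes elevated in heart would seem to shed exons, and reduced genes to gain them. This is an artifact. IterPLIER may overstate gene changes, or the offset may flatten dim exon signals, but the cause has not been settled.

In either case, the remedy is to apply RMA at both levels and leave its log2 values untouched. Next, plot the index against gene change and calculate the correlation. Count skipped and included exons among elevated genes, and again among reduced genes. Expect a correlation close to zero and neither count to exceed roughly 70% of its group.

When those conditions hold, the investigator should take the leading heart exons to RT-PCR and build the biological account on those that are confirmed.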